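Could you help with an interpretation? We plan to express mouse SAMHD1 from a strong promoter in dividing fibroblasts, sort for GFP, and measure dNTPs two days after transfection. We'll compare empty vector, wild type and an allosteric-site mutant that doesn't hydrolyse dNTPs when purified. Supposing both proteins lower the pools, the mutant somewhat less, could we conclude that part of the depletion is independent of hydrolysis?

That inference carries a verdict of "inactive" from one setting into another, where there is a great deal of the supposedly inactive thing. Disabling a process indirectly often leaves a little running, and a little can be enough. For example, E. coli deprived of an enzyme supplying a surface sugar still respond almost normally to an antibacterial protein that needs it, possibly because some sugar remains. Removing the enzyme that attaches it abolishes that rapid response.

Your mutation is likewise indirect, since it impairs activation and spares the catalytic site. Any hydrolysis that survives would pull the pools down, and you would credit it to a second mechanism that might not exist.

Human SAMHD1 gives grounds for suspicion. Its allosteric mutant D137A looks inactive when purified, yet can fall between empty vector and wild type when overexpressed in 293T cells. Not every lab sees this, and it needs testing for the mouse protein.

So add the mouse counterpart of the catalytic mutant D207N as your null, at matched expression, and compare all four groups across independent transfections. If it matches empty vector while the allosteric mutant lowers dNTPs, read that drop as probable residual hydrolysis.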